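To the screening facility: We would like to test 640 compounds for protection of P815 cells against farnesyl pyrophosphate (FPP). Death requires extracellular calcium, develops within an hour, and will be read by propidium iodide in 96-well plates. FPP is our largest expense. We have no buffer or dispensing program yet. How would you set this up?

Your assay needs two ingredients that can fall out of solution together. With any such pair, the dispensing sequence may determine how much is wasted. Here, FPP entering a calcium buffer can precipitate, probably reducing delivery, and you could end up buying three to six times more than necessary.

We would give the lipid first and trigger death with calcium afterwards. Expect a threshold near 9–12 µg/mL in saline this way, against 30–60 in Tyrode's buffer. Our pilot would titrate FPP and compare both orders in saline, since order alone isn't proven to explain the saving.

After two calcium-free washes, cells would sit with your compounds in 80 µL of saline and dye for 20–30 minutes. We would read a baseline, dispense 20 µL of 5× FPP, and add CaCl₂ to 2 mM exactly ten minutes later in every well.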